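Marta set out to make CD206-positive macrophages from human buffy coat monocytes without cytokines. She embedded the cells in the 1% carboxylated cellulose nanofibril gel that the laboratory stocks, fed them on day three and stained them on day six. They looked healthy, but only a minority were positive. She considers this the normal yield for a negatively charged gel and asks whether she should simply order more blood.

Marta should change the gel first. Charge alone does not predict CD206 induction, and phosphorylated fibrils can roughly double the positive fraction obtained with carboxylated ones at similar stiffness. Sulfated fibrils are poorer than either. She should autoclave 0.5% phosphorylated gel, add one volume of 10× PBS per 19 of gel, and then add one volume of concentrated cells per 20 of mixture, keeping dilution slight. Because the evidence rests on few donors and one phosphorylated material, she should check her supply against unstimulated and M-CSF/IL-4 cultures from the same donor.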